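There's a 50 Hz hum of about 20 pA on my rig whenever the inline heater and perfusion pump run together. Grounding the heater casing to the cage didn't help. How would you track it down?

My best bet is that the saline line is carrying hum into the bath, with the heater and pump completing a ground loop or coupling capacitively to the fluid. Grounding the casing wouldn't stop that and can add a loop, so remove that wire.

With a pipette in the bath and a live spectrum open, run both devices with the tubing lifted out of the pump head, keeping the heater on only briefly without flow. If the hum disappears, it's the fluid path. Put a drip chamber between pump and heater, break the outflow column too, and check for leaks and salt crusts. Rechloride the bath electrode, since a poor reference magnifies pickup.

If it persists, fit the model cell. Hum there points to wiring or radiated pickup. Plug both devices into the amplifier's power strip, take rig grounds to one point, and move power supplies and cables away from the headstage, one at a time. Leave the mains safety earths connected.

Should neither work, unplug the heater and check for continuity between its saline channel and casing, which can reveal an internal leak. Gravity feed, or a DC supply suited to the heater, should keep you recording meanwhile. I'd avoid a notch filter, which distorts synaptic currents.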